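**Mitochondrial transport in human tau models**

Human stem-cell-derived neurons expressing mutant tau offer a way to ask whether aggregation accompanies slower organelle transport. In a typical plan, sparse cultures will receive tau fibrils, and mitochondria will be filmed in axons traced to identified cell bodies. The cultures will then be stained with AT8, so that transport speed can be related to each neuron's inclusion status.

Most people would first extract with detergent and use unstained neighbours as controls. In seeded P301S transgenic mouse cortical cultures, however, extraction conceals diffuse and punctate AT8 in such neighbours. That effect is known from one system, and laboratories' findings diverge, so check for it in human neurons.

Film unseeded mutant-tau cultures too, plus neurons lacking mutant tau with and without fibrils. Beforehand, stain seeded and unseeded mutant-tau replicates, extracting some and fixing others in detergent-free 4% paraformaldehyde before permeabilising. Confirm inclusions and measure inclusion-free cells blind under identical settings.

If seeding elevates unextracted AT8 beyond replicate variability, score unextracted cells, blind to transport, as inclusion-bearing, diffuse or punctate only, or baseline. Start the cutoff at the unseeded 95th to 99th percentile. Otherwise, score only inclusions by MC1, pFTAA or extraction.

Is this sure to work? No. The classes are unvalidated, diffuse staining need not mean damage, and unseeded cultures are not proven superior controls. They are workable, however, so use them unless neighbours match them in both staining and transport.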